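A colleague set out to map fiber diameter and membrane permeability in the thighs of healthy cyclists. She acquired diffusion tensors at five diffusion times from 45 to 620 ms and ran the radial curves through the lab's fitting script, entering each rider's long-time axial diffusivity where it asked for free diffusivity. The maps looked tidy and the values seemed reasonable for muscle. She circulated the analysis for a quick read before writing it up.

The entry that stands out is axial diffusivity serving as free diffusivity, D0. In healthy legs, random permeable barrier fits put D0 about 10% lower. Her choice probably raises permeability and lowers diameter, possibly by tens of micrometers. Reasonable values are no defense, since randomly chosen parameters produce them as well.

She should average each rider's radial diffusivity over a large region and fit D0, membrane time scale τ and membrane density ζ without constraints. Dividing D0 by mean axial diffusivity above 50 ms gives a ratio, expected near 0.9 although unconfirmed by histology. Each rider's D0 then becomes the group ratio times their own axial mean.

Next she should refit the voxels with τ held near the regional estimates, around 350–750 ms, and recalculate diameter as 2√(D0·τ)/ζ. Limiting τ alone would leave most of the diameter bias. She should also vary D0 by ±10% and plot her histograms beside random draws.

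The write-up should concentrate on diameter rankings. Constrained permeability is mainly a product of D0 and the τ limits, so it supports no physiological claim.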